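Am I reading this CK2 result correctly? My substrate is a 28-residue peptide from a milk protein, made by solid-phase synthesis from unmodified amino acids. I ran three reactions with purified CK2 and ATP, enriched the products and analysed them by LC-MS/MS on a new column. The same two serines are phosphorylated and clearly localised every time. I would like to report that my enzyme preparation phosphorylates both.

Yes, go ahead. Site lists can mislead when the substrate comes from bacteria, since it may bring phosphate or contaminating kinases and give sporadic sites with ATP alone. That varies between laboratories, and anyone using such material should check it with replicated kinase-free reactions. Your peptide was chemically synthesised from unmodified residues, so it never met a host cell, and a new column holds no earlier samples. Apply your usual identification and localisation thresholds, and report both serines as phosphorylated in vitro by your CK2 preparation.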